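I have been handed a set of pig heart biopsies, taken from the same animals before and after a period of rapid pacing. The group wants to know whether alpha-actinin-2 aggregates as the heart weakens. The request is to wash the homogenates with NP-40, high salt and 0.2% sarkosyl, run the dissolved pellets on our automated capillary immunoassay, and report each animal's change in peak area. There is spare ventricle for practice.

Alpha-actinin-2 crosslinks actin at the Z-disc, so I expect perfectly healthy protein in these pellets. If pacing reduces that bound pool, my peaks could shrink while aggregates build up. Neither paired sampling nor capillary detection can separate the two.

My first job is to use the spare ventricle to get actin below detection while a known aggregate, processed alongside, still comes through. I'll try repeated cold washes in 0.5% Triton and then 1.6 M sucrose with Triton, a 16-hour DNase treatment in 1 M NaCl with magnesium and calcium, a salt wash, and two rounds of 0.5% sarkosyl. Lingering actin means I go harsher. A vanished aggregate means I've overdone it.

That fraction will be my aggregation readout, accepting some loss of real aggregates. If its peaks are tiny, I'll call them present or absent with the time points hidden. I only know of this reversal for one other protein, so I'll also run totals and the requested pellets. I'll describe any fall in those pellets as possible loss of cytoskeletal binding.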